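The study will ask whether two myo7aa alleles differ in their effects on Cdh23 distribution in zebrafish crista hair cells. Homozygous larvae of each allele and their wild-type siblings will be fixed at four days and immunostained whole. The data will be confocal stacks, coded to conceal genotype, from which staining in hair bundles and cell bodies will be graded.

Detection will be chosen for the cell body, the fainter compartment. A fluorophore-conjugated secondary shows bundle Cdh23 but leaves even wild-type cell bodies blank, so it would conceal a reduction there by either allele.

All larvae will therefore receive primary at 1:500 and biotinylated secondary at 1:250, each overnight at 4°C. Avidin-biotin-peroxidase complex (Vectastain Elite A and B, each 1:100 in block, premixed for 20 minutes) will follow for 25 minutes. Fluorescent tyramide, 1:50 in prewarmed amplification buffer, will then be applied for 20 minutes. Washes will separate the reagents, and development will be identical across genotypes.

Bundles and cell bodies will be analysed as separate outcomes. Differences will be reported as changes in staining, without assigning a protein fold change or a mechanism.

Before mutants are graded, someone other than the scorer will inspect each batch's wild types. A batch with blank wild-type cell bodies will support no conclusion about loss there. We will compare the alleles in that compartment only where wild-type labelling clearly exceeds Cdh23-deficient and no-primary controls.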